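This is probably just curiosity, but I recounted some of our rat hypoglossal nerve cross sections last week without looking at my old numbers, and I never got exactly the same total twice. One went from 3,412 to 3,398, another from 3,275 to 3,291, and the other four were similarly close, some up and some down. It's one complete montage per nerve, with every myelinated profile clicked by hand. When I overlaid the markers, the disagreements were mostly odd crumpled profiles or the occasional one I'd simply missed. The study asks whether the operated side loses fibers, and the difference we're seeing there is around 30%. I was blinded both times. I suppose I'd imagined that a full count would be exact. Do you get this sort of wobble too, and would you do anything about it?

That wobble is normal, and your repeatability is very good. Your two examples differ by about 0.4% and 0.5%, and the recounts go in both directions, so there is no sign that your criteria have drifted. A 30% loss is roughly sixty times that size. A full count removes the error from sampling fields, but it still involves thousands of small judgments, and a few will fall differently each time.

I wouldn't recount any further. I would just do three small things:

1. Write down your rule for crumpled profiles, with a few example pictures from the overlays. Operated nerves may have more of them, so it helps to treat both sides alike.
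2. Keep the original counts for the analysis, so that every nerve has been handled the same way, and save the recounts as your repeatability check.
3. Report in the methods that six nerves were recounted blind, giving the mean absolute percentage difference and the range.

If someone else joins the counting, have them do a few of these same montages first, since two people usually differ more than one person does on two occasions. Otherwise, carry on as you are. Variation between rats will matter far more than these fifteen or so fibers.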